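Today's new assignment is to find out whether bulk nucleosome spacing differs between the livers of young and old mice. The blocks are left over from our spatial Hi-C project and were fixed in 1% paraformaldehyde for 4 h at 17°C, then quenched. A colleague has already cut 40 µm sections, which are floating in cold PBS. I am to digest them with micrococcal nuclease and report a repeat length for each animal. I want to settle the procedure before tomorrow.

I pause at the thickness, because it would matter if these sections were going into MboI Hi-C. That enzyme digests fixed liver poorly above about 10 µm, and I would have to recut. My only nuclease here is micrococcal nuclease (MNase), which digests 40 µm liver well after this fixation. I can use the sections as they are and run a normal ladder assay.

1. I will distribute similar amounts of tissue into five tubes per animal, handling both ages together.
2. I will permeabilize on ice in lysis buffer with a mild detergent, then wash into MNase buffer containing calcium.
3. One tube will receive no enzyme, to reveal any existing degradation. The others will receive a dilution series of MNase for the same time at 37°C, with gentle mixing.
4. I will stop the reactions with excess EDTA, add SDS and proteinase K, and reverse the crosslinks overnight at 65°C.
5. After purification and RNase treatment, I will run equal DNA masses on a long 1.5% agarose gel beside a 100 bp marker.
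6. I will calibrate migration against the logarithm of marker size and estimate the size at the center of each nucleosomal band.
7. I will plot band size against nucleosome number. The slope of the fitted line is the repeat length.

Apparent spacing can shrink as digestion proceeds, so I should compare lanes digested to a similar extent, preferably with at least four readable bands. Each mouse contributes one value to the age comparison, however many sections I use. Repeating a few samples on a second gel will tell me how small a difference I can resolve.

Clear ladders will support the spacing measurement and show that the fixation was suitable. They will say nothing about MboI access, but my question does not depend on that. I will start the titration in the morning.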